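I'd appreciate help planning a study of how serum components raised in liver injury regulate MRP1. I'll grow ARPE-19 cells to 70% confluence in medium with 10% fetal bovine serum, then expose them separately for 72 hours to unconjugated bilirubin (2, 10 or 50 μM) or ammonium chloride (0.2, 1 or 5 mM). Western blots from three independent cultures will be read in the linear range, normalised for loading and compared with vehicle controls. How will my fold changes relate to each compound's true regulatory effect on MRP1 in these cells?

General toxicity could change MRP1 without any specific regulation, but it would require appreciable injury among the attached cells that are harvested. ARPE-19 cells are fairly robust, and these ammonium concentrations are usually tolerated. Ten percent serum supplies roughly 30 to 40 μM albumin, which binds most bilirubin at the two lower doses. Only 50 μM is likely to exceed that buffering, so a change confined to that dose needs a viability check. Loading normalisation handles modest differences in cell number.

The added dose also differs from the actual exposure. Bilirubin degrades in light, while glutamine breakdown can contribute roughly several tenths of a millimolar ammonia or more over three days. Vehicle cultures share that background, so the comparison remains valid, although 0.2 mM is a small increment. Shielding the cultures from light and using a stable glutamine dipeptide limit both effects.

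Finally, 5 mM ammonium chloride raises lysosomal pH and could slow MRP1 turnover. That would be a real effect on protein abundance, though it would not imply transcriptional control.

The fold changes should therefore fairly estimate, in direction and approximate size, each added compound's net effect on MRP1 protein under these conditions. They should be reported against added concentration in 10% serum, with mechanism and transport activity left to separate measurements.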